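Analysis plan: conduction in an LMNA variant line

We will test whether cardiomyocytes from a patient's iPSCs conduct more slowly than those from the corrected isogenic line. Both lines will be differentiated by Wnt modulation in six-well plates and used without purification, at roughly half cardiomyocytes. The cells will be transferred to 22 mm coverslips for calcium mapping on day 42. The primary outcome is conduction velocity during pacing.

Both lines will be replated on day 15 and spend the remaining 27 days on their coverslips. We will not postpone transfer, because unpurified cells dissociated after about day 20 can form poorly connected clusters, mimicking a variant effect even when recording ages match. The primary analysis will include only batches replated on days 12-18, on the same day for both genotypes, with at least 10 days of recovery. Because this boundary rests on limited evidence, a pilot will compare replating on days 14, 18 and 24, all mapped on day 42.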